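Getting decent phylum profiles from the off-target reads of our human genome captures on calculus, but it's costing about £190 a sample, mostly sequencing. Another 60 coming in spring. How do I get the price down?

Sequence the libraries shallowly before capture. Phylum profiles need very few reads. If yours come from 16S, uncaptured libraries may need only about half the depth, because whole-genome capture can roughly halve the share of 16S reads assigned to taxa. Check the saving by comparing assignment rates in a few libraries before and after capture.

1. Subsample your existing data to 100,000, 500,000 and 1 million reads to see where the profiles settle. I'd expect 1 to 2 million per sample to be ample.
2. Classify all reads with Kraken2 and Bracken. If you currently use only 16S, you're discarding over 99% of what you pay for.
3. Pool all 60 plus blanks with unique dual indexes. About 120 million reads fits a small run or shared lane, and 2 x 50 or single 75 bp reads will do.
4. Skip capture unless you need the human data. If you do, use the shotgun results to pick the libraries worth capturing. For maternal lineages alone, pooled mitochondrial capture needs only 1 to 2 million reads each.

Shallow sequencing should cost roughly £10 to £30 a sample on top of extraction and library preparation, but get quotes. Phylum proportions should be similar with and without capture, but include five to ten old uncaptured libraries to confirm that at equal numbers of assigned reads before combining batches. If they disagree, resequencing the other old libraries the same way is cheap.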